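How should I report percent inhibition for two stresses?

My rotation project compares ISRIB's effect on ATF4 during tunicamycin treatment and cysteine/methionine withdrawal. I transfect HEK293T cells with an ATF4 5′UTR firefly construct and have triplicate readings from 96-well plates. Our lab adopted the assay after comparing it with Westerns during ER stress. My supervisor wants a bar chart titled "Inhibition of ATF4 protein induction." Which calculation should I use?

Use 100 × (S − I)/(S − U), where S is stress alone, I is stress with ISRIB, and U is no stress. For that title, though, the inputs need to be ATF4 band intensities.

Your plates could give you complete inhibition for cysteine/methionine withdrawal while the cells still hold elevated ATF4. The reporter tracks the block well under ER stress, but it responds more weakly to starvation and can exaggerate the drug's effect there. It also misses ATF4's own transcription and turnover, although the cause of the mismatch is unsettled.

Repeat unstressed, tunicamycin and withdrawal conditions, each with and without ISRIB, and take luciferase and Western samples at one time point. Inspect fold induction before converting to percentages, because a denominator near the well-to-well noise makes the answer unreliable. Then plot separate reporter and protein bars for each stress.

If a starvation band survives while the tunicamycin response is blocked, your ISRIB is working. There is no correction factor to borrow, since the evidence for this mismatch is narrow and its size is unquantified.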